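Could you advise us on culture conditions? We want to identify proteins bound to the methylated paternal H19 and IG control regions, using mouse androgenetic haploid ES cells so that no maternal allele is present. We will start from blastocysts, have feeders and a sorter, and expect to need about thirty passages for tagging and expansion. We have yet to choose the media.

Your experiment needs cells to survive leaving the embryo, and then to preserve a mark over months. Conditions that favour the first task can undermine the second, so choosing a medium by how well lines start can conceal a slow loss.

In these cells, serum supports establishment but probably also drives imprint erosion. Lines kept in it gradually lose methylation at both your regions, even when a2i replaces 2i. You could end up cataloguing proteins on unmethylated DNA and calling them paternal-specific.

Use two media in succession, each containing a2i/LIF: 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Plate zona-free blastocysts on feeders in supplemented DMEM with 15% fetal bovine serum. Don't skip this stage, since serum-free outgrowths fail to passage. After one or two passages, transfer the cells permanently to 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, keeping the feeders. Do all tagging and expansion there, and choose tagged clones that bisulfite sequencing shows to be highly methylated at both regions.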